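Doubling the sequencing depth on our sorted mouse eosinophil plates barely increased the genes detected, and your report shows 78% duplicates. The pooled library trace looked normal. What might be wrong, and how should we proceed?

The libraries have most likely run out of distinct molecules, so further sequencing won't help. Mature eosinophils contain little mRNA, and their granules are full of RNases that mild detergent lysis can release without inactivating. PCR then amplifies the few surviving transcripts into a normal-looking pool, because the final trace shows fragment size rather than diversity.

I'd change the lysis first. Sort into 5 to 10 µl of guanidine buffer, such as TCL with 1% beta-mercaptoethanol, spin and freeze on dry ice. Clean up with 2.2 volumes of RNA SPRI beads before reverse transcription, and elute into a mix containing RNase inhibitor. Extra inhibitor alone is easier but less dependable.

The next possibility is damage before sorting. Keep preparation short and cold, minimise red cell lysis, exclude dead cells and use a 100 µm nozzle. Less likely is generally poor reverse transcription, which calls for fresh enzyme and oligos. Extra PCR cycles won't recover missing transcripts.

Before repeating anything, check any saved amplified cDNA from before fragmentation. With a Smart-seq-style protocol, you want a peak around 1.5 to 2 kb, whereas short products and 3' biased coverage suggest degradation. Check per-well mapping too, in case adapter products, ribosomal RNA or a few wells consumed the reads.

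Then run a pilot comparing current and guanidine lysis, with about 16 eosinophils and 16 lymphocytes per condition, plus empty wells and ERCC spike-ins. Compare genes detected at equal depth. Poor spike-in recovery only in eosinophil wells, rescued by guanidine, points to RNases. Poor results in both cell types implicate reagents or handling. Good spike-ins and intact cDNA with few genes suggest naturally low RNA content.

If single cells stay sparse, sort pools of 50 to 100 into guanidine, accepting the loss of single-cell resolution. Your existing plates may still support comparisons summed per mouse, but set eosinophil-specific quality thresholds, since standard gene cutoffs discard real cells.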